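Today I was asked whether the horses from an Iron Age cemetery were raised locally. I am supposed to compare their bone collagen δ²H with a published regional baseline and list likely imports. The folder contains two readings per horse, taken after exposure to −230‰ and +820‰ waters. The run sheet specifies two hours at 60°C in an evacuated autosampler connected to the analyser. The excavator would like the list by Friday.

Any list depends on how I remove the exchangeable hydrogen. I am tempted to use the customary 17–25%, but that is mostly an offline figure, possibly swollen by moisture taken up again. These horses were run online, so I should anticipate about 6%, roughly 5–10%. Even half the customary figure is too generous.

Applying 20% to the light-water readings could push the results some 40‰ too high, and I might label a local herd as imported.

First I will inspect the standards and see whether the pairs sit around 60–65‰ apart, as they should for waters spanning 1050‰. Findings differ among labs, so I need that check before trusting my expectation.

Next I will give each horse its own f, equal to its pair difference divided by 1050α, and note my fractionation factor α. The light water gives δexchangeable = 770α − 1000, so the value I need is (δlight aliquot − f × δexchangeable) / (1 − f).

Finally, I will read how the baseline samples were equilibrated and whether their fraction was measured or assumed. If I cannot establish comparability, I won't call an offset evidence of import.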